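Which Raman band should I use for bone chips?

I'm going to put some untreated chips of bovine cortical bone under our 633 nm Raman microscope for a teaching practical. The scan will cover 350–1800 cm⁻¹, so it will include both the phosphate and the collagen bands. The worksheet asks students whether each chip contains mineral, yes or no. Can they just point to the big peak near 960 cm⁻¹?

Yes, they can. Extra care is needed when someone quantifies mineral in whole bone from the ν2 phosphate area, because a matrix shoulder at about 380–410 cm⁻¹ gets counted as mineral or used as a baseline anchor.

Your worksheet asks only whether mineral is present. The ν1 phosphate peak near 960 cm⁻¹ is strong and lies far from that shoulder, so it answers the question without any fitting. Have the students collect a spectrum, label that peak, and answer yes wherever it stands clearly above the noise.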